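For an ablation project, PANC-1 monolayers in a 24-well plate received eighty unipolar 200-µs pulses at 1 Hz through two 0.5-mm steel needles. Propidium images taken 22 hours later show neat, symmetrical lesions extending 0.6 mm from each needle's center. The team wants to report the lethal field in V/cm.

**1. Can the team simply look up the calculated field at 0.6 mm?**

No. Pulses this long can blanket a narrow cathode in gas, rerouting current so that the calculation errs in either direction, even at the anode. Also, 22 hours allows detachment and regrowth to shrink a lesion symmetrically, raising the apparent threshold.

**2. What changes on the next plate?**

Enlarge the cathode to 1.2 mm to lower its surface field, keeping the 0.5-mm anode at 2.2-mm center spacing. Use well-buffered medium. Add propidium after 2–4 hours, when reversibly injured cells have resealed. The dimensions rest on pilot observations and other labs' findings vary, so inspect the strongest train for bubbles and stain separate wells through 24 hours, choosing the largest lesion after resealing.

**3. Which number gets reported?**

Report V × e(r) with the pulse settings. Here V is the applied voltage, and r runs from anode center to border, at right angles to the electrode axis. Obtain e(r) from a 1-V simulation of the actual setup, 5 µm above the plastic. A second voltage should reproduce the threshold.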